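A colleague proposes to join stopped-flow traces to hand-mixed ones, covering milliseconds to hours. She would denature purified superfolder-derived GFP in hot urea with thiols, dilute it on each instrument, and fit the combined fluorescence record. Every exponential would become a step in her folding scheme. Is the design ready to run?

Add a hand-mixed aliquot denatured with 5 mM dithionite, and compare its single-exponential recovery rate in aerated buffer with the slowest freely fitted rate. Dithionite reduces the chromophore, so this measures the oxidation that limits maturation. After hot urea and thiols, this GFP recovers some 10–20% of its final signal at the maturation rate, so her scheme risks gaining a false folding step. If the rates differ, she should exclude aggregation and drift and proceed. If they agree and the phase is well resolved, she should report it outside the scheme as probable maturation.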